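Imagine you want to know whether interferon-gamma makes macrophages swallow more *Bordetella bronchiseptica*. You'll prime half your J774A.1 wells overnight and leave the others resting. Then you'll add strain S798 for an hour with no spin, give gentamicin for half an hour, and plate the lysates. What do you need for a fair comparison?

First, you need the bacteria outside to be dead. You probably have 100 micrograms per milliliter in your heads. For this strain, in half an hour, think ten times that. The figure comes from bench experience and hasn't been rigorously pinned down, so you'll check it.

And look how little signal you have. You get back about a hundredth of a percent of what you add. A trace of survivors in both groups could make a real priming effect look trivial.

So set up four tubes of assay medium, each with the whole inoculum and no macrophages. Give them zero, 0.1, 0.3 and 1 milligram per milliliter for thirty minutes. Wash, and plate it all. You want growth from the first tube and none at your working dose. That tells you about free bacteria, mind you, and some stuck to cells might still survive.

Also measure lactate dehydrogenase in the medium before lysis, since damaged cells let the drug inside. Take the lowest dose with empty plates, and compare primed with resting cells only when each leaks about as little as its uninfected control.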